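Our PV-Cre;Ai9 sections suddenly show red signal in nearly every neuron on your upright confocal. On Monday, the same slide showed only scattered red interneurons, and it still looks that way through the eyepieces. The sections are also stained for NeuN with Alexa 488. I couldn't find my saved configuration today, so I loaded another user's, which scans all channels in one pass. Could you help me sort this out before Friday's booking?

This is almost certainly Alexa 488 from the NeuN stain bleeding into the red channel. In a single pass, both lasers are on together, and the long emission tail of Alexa 488 reaches the red detector, making every NeuN-positive neuron look red. The normal view through the eyepieces tells you that the slide and mice are fine.

You can confirm it in two minutes. While scanning live, turn off the 488 nm laser and leave the 561 nm laser and red detector unchanged. The widespread signal should vanish, leaving your scattered interneurons.

To fix it, set up two sequential tracks. Use 488 nm excitation with detection at about 500 to 540 nm for NeuN, and 561 nm with about 575 to 630 nm for tdTomato. Make sure each track has only its own laser and detector active. Switching between lines is usually fine, but switch between frames if filters or detection windows have to move. If you have DAPI, give it a separate track too.

If the red persists with the 488 laser off, the borrowed settings probably have enough power or gain to bring up background. Ai9 is bright, so start around 0.5 to 2% laser power with a pinhole of 1 Airy unit, and lower the gain until the interneurons are just below saturation. Also reset the display scaling and check that the channel colored red really collects the tdTomato band. If it still looks wrong, a NeuN-stained section without tdTomato will show how much signal is spurious.

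The quickest route back may be Monday's raw image file, since most confocal software can restore its acquisition settings with a Reuse or Apply Settings button. Save that configuration under your name, keep a copy with your data, and try to get ten minutes with the same slide before Friday. Retake any images from today that you meant to use for counts or colocalization.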